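How can a permanent, harmless edit fade from a culture? When a gene editor is delivered with polyethylenimine, the share of edited cells can drop after the third day. Probably the cells receiving the most editor also receive the most toxic carrier, and their neighbours outbreed them. Any disadvantage that travels with a change can make it rarer as the generations pass.

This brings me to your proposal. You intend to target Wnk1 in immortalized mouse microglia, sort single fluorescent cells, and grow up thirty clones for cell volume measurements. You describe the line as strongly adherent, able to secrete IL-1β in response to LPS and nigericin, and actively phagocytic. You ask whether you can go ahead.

Your edited cells also face many generations before you inspect them, and they may have a disadvantage of their own. The IL-1β response tells me that NLRP3 is functional. In immortalized macrophages, removing WNK1 worsens the ion loss that activates this sensor, and the nulls probably die by pyroptosis. If microglia do likewise, you could spend a month raising only wild types and heterozygotes. Gentler delivery helps with polyethylenimine, but it wouldn't help here, because the burden is inherited.

I would amend the plan. Macrophage lines with an intact inflammasome appear to select against Wnk1 knockout, while those lacking NLRP3, ASC or caspase-1 yield around one null in five. For microglia this is only my suspicion, so test it. Knock out ASC first, confirm that the IL-1β response is gone, and target Wnk1 in both parents. Check that initial editing is similar, then sequence and blot 30–40 clones from each. If nulls appear only without ASC, use those for your volume work, with controls from that background.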